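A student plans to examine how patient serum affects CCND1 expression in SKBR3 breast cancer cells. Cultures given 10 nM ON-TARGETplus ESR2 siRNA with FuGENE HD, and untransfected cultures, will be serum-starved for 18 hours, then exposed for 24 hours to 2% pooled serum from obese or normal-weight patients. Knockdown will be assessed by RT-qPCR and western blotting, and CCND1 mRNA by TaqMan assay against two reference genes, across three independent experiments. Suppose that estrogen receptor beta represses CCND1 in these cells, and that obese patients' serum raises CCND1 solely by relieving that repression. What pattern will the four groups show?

Only the knockdown cultures receive FuGENE HD and siRNA, so either could shift ESR2 or CCND1 regardless of sequence. To change the pattern, though, that shift would have to rival the loss of repression itself. This is unlikely with 10 nM of a siRNA modified to reduce off-target effects, and the reagent's ethanol is heavily diluted. Both serum groups within each arm also receive identical handling, and you are measuring ERβ directly. A non-targeting siRNA would strengthen the attribution without changing the prediction.

Delivery could also be incomplete, since FuGENE HD is primarily a DNA reagent. Any remaining ERβ leaves some repression for obese serum to relieve, so partial knockdown would narrow the serum difference without erasing it. Your western blot will show how much remains.

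I would expect CCND1 to be lowest in untransfected cells with normal-weight serum and higher in untransfected cells with obese serum. Both knockdown groups should be high and about equal, because the siRNA has already removed the repression that obese serum acts on. With efficient knockdown, they will match the untransfected obese group if that serum relieves repression fully, and exceed it if relief is partial.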